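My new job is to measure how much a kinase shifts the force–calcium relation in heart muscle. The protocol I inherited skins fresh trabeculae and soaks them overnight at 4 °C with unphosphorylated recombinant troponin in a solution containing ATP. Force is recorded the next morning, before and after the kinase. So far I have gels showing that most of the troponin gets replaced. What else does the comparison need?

It needs a starting point that is really unphosphorylated, and good replacement does not guarantee one. Kinases left in the tissue probably phosphorylate the new troponin I overnight, so it could carry nearly one phosphate per molecule by morning. Even a single phosphate can lower calcium sensitivity and hide part of my shift.

Could I dephosphorylate first? That leaves all night for the phosphate to return. Inhibitors would leave it on the remaining native protein. So the phosphatase has to come after exchange.

I will mount the muscle and rinse out ATP with three changes of rigor buffer. Three more changes will bring in 1 mM MnCl₂ and remove EGTA, which would bind the manganese. In that buffer I will apply lambda phosphatase, 3,000 units/mL, for an hour at room temperature. After three ten-minute relaxing washes, I will set sarcomere length and record straight away.

The overnight kinase activity is only inferred, so I want Phos-tag blots of each stage. Other proteins will lose phosphate too, and may contribute to my shift.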